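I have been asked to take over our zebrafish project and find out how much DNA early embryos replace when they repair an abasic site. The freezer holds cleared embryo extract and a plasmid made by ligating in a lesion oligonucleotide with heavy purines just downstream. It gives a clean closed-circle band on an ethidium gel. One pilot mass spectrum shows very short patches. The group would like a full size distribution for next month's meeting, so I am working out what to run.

My first concern is that this plasmid came straight from ligation, so it is relaxed. In frog egg extract, that largely hides patches over two nucleotides, which can predominate on supercoiled DNA. Repeating the pilot could simply reproduce a bias. I cannot count on extract topoisomerases to erase the difference. The evidence is slim, and human extract seems much less sensitive, so I must test fish directly.

1. I will design several downstream sequences, because lower GC content can lengthen patches. For each, I will put ¹³C/¹⁵N purines on the 5′ and 3′ sides in separate constructs. Otherwise, upstream excision could pass as single-nucleotide repair.
2. After ligation and exonuclease cleanup, I will divide every preparation. Half gets gyrase and ATP for about three hours at 37°C, and half gets mock treatment. I will phenol-extract and precipitate both. This is the comparison I will protect if time runs short.
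3. I will check supercoiling on a chloroquine gel, since our ethidium gel really establishes only closure.
4. I will run both forms together, starting near 150 nM plasmid and 1.5 µg/µl protein. The lesion stays uncut, because pre-incision releases supercoils and favors one-nucleotide patches. A time course of about an hour should show whether repair finishes, and I will include a second extract concentration.
5. I will excise the labeled fragment for negative-ion electrospray and calculate mass = charge × (m/z + 1.008). Measured against a fully labeled, correctly repaired fragment, each purine replaced subtracts about 15 Da.
6. I will divide each product's peak height by the total for all repair products, treating complete label loss as a minimum length.

Every distribution on my slides will carry its topology, sequence and extract concentration. I will not claim that either form better represents embryonic chromatin, because that remains unknown.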